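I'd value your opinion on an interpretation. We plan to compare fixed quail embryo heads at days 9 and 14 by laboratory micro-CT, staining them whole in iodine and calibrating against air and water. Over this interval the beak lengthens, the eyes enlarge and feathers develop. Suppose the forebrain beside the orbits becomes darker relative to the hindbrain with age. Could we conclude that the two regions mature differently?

One of your regions lies next to structures that are themselves changing, and a CT value isn't independent of its surroundings. Highly attenuating material leaves the beam richer in energetic photons. Reconstruction then tends to assign too little density to tissue nearby, especially between two such masses.

Pilot observations in fish show that lenses gather enough iodine to harden the beam. Whether embryonic quail lenses do needs checking, but if so, the larger lenses of older embryos could depress forebrain values more and imitate a developmental trend. Your calibration rescales the entire image, so it would leave that error in place. The size of the bias is unmeasured even in fish, and you couldn't yet claim a difference in maturation.

At each age, compare intact heads with heads prepared as a fish's should be, with both lenses removed before any iodine. Make a small incision at the rim of each cornea, release the lens and ease it out, keeping the eye cup in position so that the brain is undisturbed. Small fish need no opening in the skull, because frequently replaced stain arrives within days; confirm penetration in your embryos with serial scans. If the lenses are responsible, the darkening should weaken or vanish without them, so base the age comparison on the lens-free heads.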